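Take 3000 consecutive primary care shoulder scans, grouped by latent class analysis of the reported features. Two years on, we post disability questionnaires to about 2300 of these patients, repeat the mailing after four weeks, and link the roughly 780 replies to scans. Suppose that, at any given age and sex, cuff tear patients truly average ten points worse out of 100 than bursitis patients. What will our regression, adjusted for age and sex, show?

My first thought is that 780 replies from 2300 is only about a third, so I need to ask what nonresponse does to a difference between groups. If older people and women reply more readily, adjustment for age and sex largely deals with that. If people with persistent pain reply more readily, both groups will look more disabled than they are, but much of that shift cancels in the comparison. To erase ten points, the link between disability and replying would have to differ sharply by diagnosis. For example, responding bursitis patients would need to be ten points worse than their group average while responding tear patients were typical. Everyone gets the same questionnaire and reminder, and I see nothing that would produce such an imbalance. A distortion of a point or two is more plausible.

I also wonder about treating latent classes as known diagnoses, since misassignment pulls group means together. If a tenth of each group really belonged in the other, ten points would shrink to about eight. But a cuff tear is a directly reported feature that should strongly anchor its class, so I would expect only mild dilution. The classification probabilities would show whether a correction is worthwhile.

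Treatment and recovery over the two years could narrow an initial gap, but I take the stipulated ten points to be the difference at follow-up, which already includes them.

So I expect the regression to show cuff tear patients about ten points worse than bursitis patients at the same age and sex, perhaps slightly less. Assuming roughly 200 respondents per group and a standard deviation near 25, the standard error would be about 2.5 to 3 points. That gives a rough 95% interval of 5 to 15, so the difference should usually be clearly detected despite the low response.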